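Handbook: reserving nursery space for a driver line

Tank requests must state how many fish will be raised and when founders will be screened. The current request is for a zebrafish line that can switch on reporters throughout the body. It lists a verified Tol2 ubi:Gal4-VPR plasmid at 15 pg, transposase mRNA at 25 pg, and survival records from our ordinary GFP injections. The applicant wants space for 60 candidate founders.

1. Change the construct before allocating tanks. Expect virtually no survivors from this mix, however many eggs are injected, so the GFP records do not apply.

2. Use heat-shock QF-VPR with QUAS reporters. Paired with VPR, QF's DNA-binding domain is far less toxic than Gal4's, but even QF-VPR rarely gives good ubiquitous lines.

3. Pilot with transposase through day five, giving one-hour 37°C shocks from day two, since this guidance has only one laboratory behind it.

4. Divide 60 by the healthy, reporter-positive fraction and allow for rearing losses. This sets the injections needed to fill the tanks.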